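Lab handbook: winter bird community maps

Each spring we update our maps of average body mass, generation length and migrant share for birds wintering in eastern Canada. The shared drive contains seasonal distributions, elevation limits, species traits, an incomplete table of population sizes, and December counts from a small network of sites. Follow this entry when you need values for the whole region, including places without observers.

1. Grid elevation-trimmed winter ranges in equal-area cells, keeping species without population figures, because omissions distort the community.
2. Log mass and generation length so that extreme species do not dominate.
3. **Assign each of a cell's S species the weight 1/S for means and proportions.** This choice matters most. Local abundance is often barely related to traits, so little is lost, whereas population divided by range area often inflates the wrong birds.
4. Separate nomads, altitudinal migrants and full migrants, since their patterns differ.
5. Test log abundance against traits within sites, because strong relationships signal bias.
6. At dispersed, held-out sites, compute Σnt/Σn from effort-corrected counts n and traits t. Regress mapped on observed values. Record slope alongside R², since maps tend to understate high values.
7. Allow abundance weights only for metrics they improve, confirming on the same species so that the comparison is fair.
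8. Revalidate whenever the region or grid changes, because the supporting evidence is limited. Prefer reliable local counts wherever we have them.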